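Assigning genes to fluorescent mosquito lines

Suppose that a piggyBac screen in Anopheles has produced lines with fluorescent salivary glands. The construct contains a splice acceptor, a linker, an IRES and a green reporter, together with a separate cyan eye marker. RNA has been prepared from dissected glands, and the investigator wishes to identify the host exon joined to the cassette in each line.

Fusion messages form when the spliceosome joins a host donor to an acceptor within the insertion. It may choose the designed site or a cryptic one just before the reporter. The latter removes the linker and IRES, yet can still yield bright glands. Linker primers then recover nothing, or only minor isoforms that seem to vindicate the map. Splice-site scores cannot reliably settle which site is used.

For 5' RACE, therefore, put every gene-specific primer in the reporter's coding sequence, avoiding stretches shared with the cyan marker. Useful starting positions for the antisense primers are 200–300 bases past the start codon for reverse transcription, 120–180 for outer PCR and 50–100 for inner PCR. Sequence the products, including short ones. Find where each departs from the cassette, trim there, and map the host portion. The junction should follow a cassette AG and match a host donor. Verify the insertion by flanking PCR.

This primer layout is inferred from limited sequencing evidence, so compare junctions among your own lines. Where the IRES is lost, translation may depend on the host reading frame.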